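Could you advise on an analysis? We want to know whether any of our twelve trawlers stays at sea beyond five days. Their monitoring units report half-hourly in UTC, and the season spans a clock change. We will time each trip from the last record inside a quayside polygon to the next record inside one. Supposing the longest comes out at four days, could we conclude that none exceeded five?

The clock change is the obvious worry, but UTC is unaffected by it. More interesting is that you recognise an event by a single required sign, which genuine cases may lack. Drug researchers can likewise miss real binding sites by insisting that excess drug block a chemical label. In vessel tracks, a unit that goes quiet in harbour hides the call and joins two trips.

That may well happen here, but consider its direction. A missing quayside record can only move your start earlier or your finish later, so every real trip fits within a measured interval. If none exceeds four days, no trip reached five. Use the polygons as planned and report that conclusion.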